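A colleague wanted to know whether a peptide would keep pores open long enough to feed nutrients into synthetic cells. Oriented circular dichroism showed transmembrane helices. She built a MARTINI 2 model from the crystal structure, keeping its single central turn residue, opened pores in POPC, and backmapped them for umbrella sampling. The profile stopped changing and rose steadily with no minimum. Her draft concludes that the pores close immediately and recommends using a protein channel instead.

The recommendation should wait, because that one turn residue may have decided it. Without helical dihedral restraints there, peptides can enter the pore folded into a U. These shapes can persist for microseconds, far beyond an atomistic window, adding tens of kJ/mol and even erasing a metastable minimum. An unchanging profile cannot exclude this. She should repeat the work as follows.

1. Assign all residues as helical, matching her spectra. This is the change that matters most, and the unrestrained atomistic peptide can still kink. Only evidence of sharp bending within pores would justify the turn.
2. Define ξ as the smoothed fraction of slices in a transmembrane cylinder occupied by water or phosphates. Use 0.2 nm coarse-grained and 0.1 nm atomistic slices, choosing their number so that flat, bare membranes give about 0.2.
3. Adsorb peptides on one leaflet, pull to 0.7 over 50 ns at 30,000 kJ/mol, and hold for 5 µs. If none lines the defect, restart with the target raised by 0.025.
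4. Move to ξ = 1 in steps of about 0.1, spending 500 ns at each.
5. Take windows every 0.05 through 0.7 and every 0.025 above. Equilibrate each for 500 ns, then backmap.
6. Run each for about 50 ns, using 5,000 kJ/mol through 0.7 and 10,000 above. Omit the first 10 ns and combine by weighted histogram analysis.
7. Repeat the entire preparation for three replicas and a peptide-free control.
8. Count spanning and U-shaped peptides before and after backmapping. Confirm that tilts settle and that the profile flattens where lining starts.

The basis for this advice is one peptide and one force-field pairing, without experimentally validated free energies, and other labs have had mixed results. She should report her hinged run separately as a sensitivity test and measure nutrient entry before abandoning the peptide.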